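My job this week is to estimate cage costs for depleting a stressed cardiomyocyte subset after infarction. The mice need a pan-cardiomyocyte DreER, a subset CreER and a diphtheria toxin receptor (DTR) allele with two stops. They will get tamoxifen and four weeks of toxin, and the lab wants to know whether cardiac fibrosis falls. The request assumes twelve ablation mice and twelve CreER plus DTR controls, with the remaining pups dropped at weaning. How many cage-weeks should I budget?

The total depends on the controls, and I think one is missing. In liver, Alb-DreERT2 plus double-stop DTR mice get very mild extra fibrosis after four weeks of CCl4, tamoxifen and toxin without any subset driver, conceivably because their remaining stop leaks. I don't know that heart does this. If it does, Dre-negative controls would make us underestimate a benefit, whereas DreER plus DTR littermates, given surgery, tamoxifen and toxin, should carry the same background.

With unlinked alleles, crossing single-copy driver carriers that are both homozygous for DTR gives each driver combination in a quarter of pups. About 48 pups therefore supply twelve of each, so the added group mainly costs housing and procedures.

I also need a full-schedule pilot, say three DreER plus DTR mice on toxin, three on vehicle and three Dre-negative mice on toxin, with collagen scored blind in infarct, border and remote regions.

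At three per cage for sixteen weeks, those 45 mice need 240 cage-weeks, before breeding and surgical losses. I'll quote that figure times our weekly rate, and if we must cut to one control, I'll keep DreER plus DTR.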